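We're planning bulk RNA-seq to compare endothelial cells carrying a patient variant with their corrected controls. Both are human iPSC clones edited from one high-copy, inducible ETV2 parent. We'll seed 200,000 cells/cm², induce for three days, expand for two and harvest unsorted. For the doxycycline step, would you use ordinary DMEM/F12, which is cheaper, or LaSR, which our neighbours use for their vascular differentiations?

Best answer: Genetic background is the usual objection to patient comparisons, but your clones share a parent.

I'd think instead about measuring a whole dish on the assumption that one forced regulator has made it uniform. How much of a culture follows such a regulator can vary greatly with its environment. A pooled readout then reflects the mixture of cell types as well as what each cell is doing.

In LaSR, direct ETV2 induction can yield only about three endothelial cells in ten, however well that medium serves protocols that pass through mesoderm. The remainder could dilute a real effect of your variant. If one clone also converted a little better, you could get a long list of apparently regulated vascular genes that merely tracks composition.

I'd choose ordinary DMEM/F12, because the base medium can have a large effect on purity and this one can deliver over 90%. Add 1 µg/mL doxycycline and nothing else, since even insulin alone can reduce the fraction. The reason isn't known, and not all groups find the same thing. Before paying for libraries, try both clones in both media and compare CD31/CD144 staining on day 3.

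Keep your seeding density, which should give an almost continuous layer at the start, and don't be alarmed when cells are lost. Your two days of expansion should restore numbers if you use collagen IV and endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Stain an aliquot of each harvest, and sequence once both genotypes are similarly pure, ideally around 98%.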